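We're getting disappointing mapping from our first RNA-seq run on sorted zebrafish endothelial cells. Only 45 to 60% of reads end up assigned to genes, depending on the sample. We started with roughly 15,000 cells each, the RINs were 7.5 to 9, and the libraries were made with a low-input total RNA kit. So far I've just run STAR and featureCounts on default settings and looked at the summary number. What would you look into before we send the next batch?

My best bet is intronic reads plus residual rRNA. Total RNA kits capture plenty of unspliced transcript, and featureCounts counts only exons, so 45 to 60% may be perfectly usable. Run MultiQC on the STAR logs and featureCounts summaries to see where the rest went.

1. If NoFeatures dominates, run Picard CollectRnaSeqMetrics. Intronic reads are expected, and you can include them by counting over whole genes. Reads just beyond gene ends suggest incomplete 3′ UTRs, so try the Lawson lab zebrafish annotation. Evenly scattered intergenic reads suggest DNA, which can survive RNAqueous Micro's bundled DNase. In that case, try RNeasy Plus Micro, whose gDNA Eliminator column may suffice at this input. Check by no-RT qPCR for a multicopy repeat, which is more sensitive, and an ordinary gene, using primers that amplify genomic DNA. A weak repeat signal alone means only traces. If the gene amplifies too, add a heat-labile DNase digest and retest.

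2. If multimapping dominates, measure rRNA with SortMeRNA. Depletion probes designed for mammals can work poorly in zebrafish. Also use the primary genome assembly, since GRCz11 alternate contigs create multimappers, and remember that featureCounts counts each of their alignments in its summary, deflating your percentage.

3. Check strandedness with RSeQC, because the default is unstranded. Set -s accordingly, and add -p --countReadPairs for paired reads.

4. If STAR reports many reads as too short, trim adapters and any kit-specific bases, then BLAST a few that remain unmapped.

With around 15 to 20 million assigned reads per sample, strong kdrl and cdh5, and assignment rates unrelated to condition, I'd keep the protocol. If rRNA is the main loss, switch to zebrafish-specific depletion or an oligo-dT kit such as SMART-Seq, but don't mix kits within a comparison.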